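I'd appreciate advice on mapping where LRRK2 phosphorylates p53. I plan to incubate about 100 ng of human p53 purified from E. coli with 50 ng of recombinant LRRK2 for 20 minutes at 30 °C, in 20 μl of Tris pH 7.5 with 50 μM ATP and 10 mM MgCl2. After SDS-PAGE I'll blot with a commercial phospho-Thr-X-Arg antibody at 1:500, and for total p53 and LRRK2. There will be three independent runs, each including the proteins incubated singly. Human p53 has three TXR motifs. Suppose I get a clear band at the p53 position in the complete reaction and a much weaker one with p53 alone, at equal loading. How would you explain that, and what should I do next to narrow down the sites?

The straightforward explanation is that LRRK2 phosphorylates p53 on at least one threonine in a TXR motif. Your next step is to mutate the three candidates, Thr211, Thr304 and Thr377, to alanine.

The faint band with p53 alone shouldn't trouble you. Protein made in E. coli should carry essentially no phosphate at these sites, and phospho-motif antibodies often bind unmodified protein weakly, especially with 100 ng on the blot. That background is present in both lanes at equal loading, so it cannot explain the increase. LRRK2 autophosphorylates, but it runs far above p53, and your enzyme-only lane will reveal any fragment at the same position.

Purify the three single mutants and the triple mutant in the same way as wild type, and assay them side by side, each with and without LRRK2. Include kinase-dead LRRK2 with wild-type p53 to confirm dependence on its catalytic activity. Subtract each protein's own background and normalise to total p53.

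If one substitution removes the increase, that residue is the main site detected. Partial reductions suggest several sites, which double mutants will resolve, and the triple mutant should fall to background. Thr304 and Thr377 are the likelier candidates because they lie in flexible regions, whereas Thr211 is in the folded DNA-binding domain. Finally, confirm the assigned residues by phosphopeptide mass spectrometry, which can also find sites outside the antibody's motif.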